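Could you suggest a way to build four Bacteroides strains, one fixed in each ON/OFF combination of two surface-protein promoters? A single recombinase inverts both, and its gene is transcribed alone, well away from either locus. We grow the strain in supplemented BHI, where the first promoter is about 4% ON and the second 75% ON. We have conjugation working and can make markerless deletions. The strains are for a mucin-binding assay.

The usual fear, that removing the gene will disturb others downstream, needn't detain you, since it shares its transcript with none.

I'd pay more attention to how unevenly your starting cells are divided among the states you want. When you take away the means of changing state, each survivor keeps what it inherited, and your collection becomes a sample of the old population.

For you, assuming independence, that means 72% OFF/ON and only 1% ON/OFF. Being 95% sure of finding the latter takes about 300 independent deletants, and siblings from one integrant may offer less variety than that calculation assumes. You could type plate after plate and keep finding the same strain.

So make just one confirmed deletant, in any orientation, and unlock it again. Clone the intact recombinase gene with a working promoter into a replicating E. coli–Bacteroides shuttle plasmid. Avoid an integrating vector, because you must lose the gene later. Supplied this way, the enzyme can remove the wild type's bias, perhaps because more of it is made, though that is unproven.

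Grow under selection until orientation PCR shows plenty of both orientations at each promoter. Then passage several cultures without antibiotic and type the sensitive clones, in which the switches have locked afresh. Frequencies may be unequal, but about 30 clones suffice for a combination at 10%. Keep several isolates of each, and confirm by PCR that plasmid and recombinase gene are gone.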